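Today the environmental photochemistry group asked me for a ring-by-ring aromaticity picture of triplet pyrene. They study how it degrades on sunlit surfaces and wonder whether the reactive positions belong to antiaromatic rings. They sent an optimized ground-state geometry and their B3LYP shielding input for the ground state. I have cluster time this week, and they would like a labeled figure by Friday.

The routine move would be to change the multiplicity and read the UB3LYP signs, but that could give them antiaromatic rings that are really nonaromatic. For small acenes in T1, this functional runs some 10–30 ppm high in NICS(1)zz against full π-space CASSCF. Finding ⟨S²⟩ near 2 would not protect me. The evidence is narrow, and pyrene is not an acene, so I need to check it directly without borrowing a correction.

My first choice is state-optimized CASSCF-GIAO, but sixteen electrons in sixteen orbitals may exceed my allocation. If so, I will run both UB3LYP-GIAO and UHF-GIAO on their geometry with 6-311G(d). UHF generally errs toward the aromatic side, which is why the second job is worth doing.

For each ring, I will take minus the perpendicular orbital shielding 1 Å above the center. Where the labels agree, I will use them. Where modest values fall on opposite sides of zero, I will show both, mark the ring probably nonaromatic, and see whether isotropic NICS(0) and NICS(1) are also small. My caption must say that the pair is not a strict bound.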